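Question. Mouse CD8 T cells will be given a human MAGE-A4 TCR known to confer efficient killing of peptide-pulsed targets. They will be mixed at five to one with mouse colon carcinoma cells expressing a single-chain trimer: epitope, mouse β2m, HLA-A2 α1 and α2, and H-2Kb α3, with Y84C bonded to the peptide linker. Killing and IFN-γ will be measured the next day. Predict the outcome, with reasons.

Model answer. Mouse CD8 binds human class I poorly, but the murine α3 domain already takes care of that.

That solution, though, creates a composite protein, to which a modification developed in other molecules has been added. Success in the original context doesn't establish success in the composite, because the surrounding parts differ. Thus securing the peptide need not make it recognizable, and an experimenter who assumes otherwise could mistake a defective target for a feeble receptor.

There is a real risk that both readouts will stay at background. HLA-A2/H-2Kb trimers with mouse β2m can fail outright with either this disulfide trap or Y84A. That is an empirical finding of unknown cause, and it is too narrowly supported to make failure certain for every epitope.

A better prospect is a trimer with human β2m, the original tyrosine at 84, H74L and a linker lacking cysteine. Which alteration restores recognition has not been determined. Confirm its expression by human β2m staining, and test it beside pulsed targets and an irrelevant-epitope trimer, assaying some supernatant undiluted. If only the pulsed targets are recognized, vary β2m species and groove substitutions one at a time.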